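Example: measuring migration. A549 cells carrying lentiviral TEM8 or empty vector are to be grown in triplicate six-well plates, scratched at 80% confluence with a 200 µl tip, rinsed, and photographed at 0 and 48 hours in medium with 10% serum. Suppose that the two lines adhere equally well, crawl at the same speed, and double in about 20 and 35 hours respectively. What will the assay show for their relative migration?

The obvious reading is that gap closure measures migration, so two lines that crawl at the same speed should close their scratches equally.

However, division also supplies cells to fill the gap, and 10% serum keeps it going throughout the assay. In 48 hours, the TEM8 cells have time for about 2.4 doublings and the controls for about 1.4, corresponding to roughly fivefold and 2.6-fold increases. Crowding will reduce both figures, but the cultures start below confluence and cells at the wound edge have room to divide. The TEM8 line will therefore feed substantially more cells into the scratch. Unless both gaps have already closed, its gap will be narrower at 48 hours.

To isolate movement, scratch confluent monolayers, suppress division with a mitomycin C pretreatment checked for toxicity, and image over 12–24 hours, or track individual cells.

As designed, the assay will make the TEM8 cells appear to migrate faster, although their real advantage is in proliferation.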